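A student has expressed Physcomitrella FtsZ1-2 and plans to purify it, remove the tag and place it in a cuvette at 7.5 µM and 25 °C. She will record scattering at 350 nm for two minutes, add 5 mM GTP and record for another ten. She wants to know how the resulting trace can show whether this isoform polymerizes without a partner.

Scattering is approximately S = background + aggregates + filaments. Subtracting a matched GTP-free trace therefore isolates filaments only if aggregation is unchanged, and filaments require soluble protein.

Neutral pH and higher salt aggregate this isoform, so stroma-like or Arabidopsis buffers risk inflating the second term while starving the third. Subtraction cannot restore lost subunits. Sodium also inhibits activity.

Hence she should keep purification alkaline and measure in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. These amounts are empirical and not proven optimal, so she should verify GTP-dependent filaments microscopically.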